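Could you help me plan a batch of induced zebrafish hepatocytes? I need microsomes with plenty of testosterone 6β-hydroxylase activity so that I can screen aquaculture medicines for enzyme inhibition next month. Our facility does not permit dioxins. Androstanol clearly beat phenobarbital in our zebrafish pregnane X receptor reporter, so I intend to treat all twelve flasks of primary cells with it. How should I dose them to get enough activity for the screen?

Run a pilot before committing the flasks, because androstanol could cost you about half the activity. The reporter roughly predicts active concentrations but can misrank maxima, perhaps because hepatocytes metabolize steroids. Millimolar phenobarbital induces well even though fish lack the constitutive androstane receptor. Expose cells for 48 hours to vehicle, an androstanol series centered on 20 μM, and a phenobarbital series reaching 3 mM. Measure viability and 6β-hydroxylation per milligram of protein, then scale up the best tolerated high-activity treatment. I expect phenobarbital to win, but the evidence is thin, so let your pilot decide.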